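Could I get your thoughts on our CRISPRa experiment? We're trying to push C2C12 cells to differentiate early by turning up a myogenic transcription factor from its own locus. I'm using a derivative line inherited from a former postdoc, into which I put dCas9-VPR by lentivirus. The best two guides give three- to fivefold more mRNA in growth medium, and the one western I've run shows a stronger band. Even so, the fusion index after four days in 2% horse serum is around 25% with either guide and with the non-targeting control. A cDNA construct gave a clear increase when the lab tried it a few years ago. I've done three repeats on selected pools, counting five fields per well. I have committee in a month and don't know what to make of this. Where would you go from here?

I'd first test whether this inherited line can respond at all. Run the cDNA, both guides and matched controls in it, alongside cDNA and empty vector in low-passage parental C2C12.

1. If cDNA works only in parental cells, the derivative has drifted or been modified, so rebuild in the parent.
2. If cDNA works in both, compare protein levels. If CRISPRa gives less, combine guides and confirm induction persists in horse serum. If levels match, check the postdoc's records and sequence the locus for a tag or mutation.
3. Day four may also miss a head start, so score myogenin and myosin heavy chain daily, blind and at matched density.

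This fits into about three weeks and gives your committee an interpretable result even if the guides stay negative.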